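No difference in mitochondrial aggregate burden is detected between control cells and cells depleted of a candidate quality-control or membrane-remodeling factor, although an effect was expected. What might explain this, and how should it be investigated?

The likeliest explanations are incomplete depletion or compensation by another pathway. Check the protein by immunoblot at the time of the assay, along with a known function, such as substrate turnover for a protease or mitochondrial morphology for a remodeling factor. If activity remains, deplete for longer or use a knockout. If it is gone, try acute depletion to limit adaptation, or remove the most likely redundant partner too.

Next, ask whether the assay could reveal a change. Run a positive control, such as heat stress or impaired Lon protease (Pim1 in yeast), and titrate reporter expression or stress to give an intermediate burden. Confirm that the reporter is still imported and that heavily affected cells aren't dying before measurement.

Total burden may also be the wrong readout. A remodeling factor can change aggregate size, position or inheritance without changing the amount, and a clearance defect may appear only during recovery. Give a short stress, stop reporter synthesis, and follow individual cells for several hours, accounting for dilution by growth. Soluble and pellet fractionation provides an independent check. In budding yeast, losing fission creates nets that can concentrate matrix aggregates and mask a clustering or inheritance defect, so for Dnm1 also test dnm1Δ fzo1Δ, which stays tubular but lacks fusion too.

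I'd start with the immunoblot and one recovery time course including the positive control. If depletion and assay both hold up across three independent experiments, report the effect size with its confidence interval and accept that the factor probably contributes little under these conditions.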